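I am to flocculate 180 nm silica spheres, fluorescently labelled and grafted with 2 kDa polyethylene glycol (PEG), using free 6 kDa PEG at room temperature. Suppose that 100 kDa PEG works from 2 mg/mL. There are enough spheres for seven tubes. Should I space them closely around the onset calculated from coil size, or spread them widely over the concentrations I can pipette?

Close spacing stakes everything on a relationship worked out for a different class of object. Such relationships carry their original subjects' properties with them, so their predictions stay too near the old case. Mouse researchers meet this when testing anxiety drugs by marble burying: mothers kept with their pups bury almost nothing, so a design based on ordinary mice leaves no decrease to detect.

My ordinary mouse is the hard sphere in the depletion formula. My particles have a soft brush, which short chains might enter, though that explanation is untested. A series around a few mg/mL could give seven identical, dispersed tubes.

What I can go on is thin but relevant. PEG-grafted polystyrene needs 40–50 times as much 2–8 kDa PEG as 100 kDa PEG by mass, roughly 80–100 mg/mL, and then settles quickly. For silica, that is only a suspicion, so I'll go wide. From a 300 mg/mL stock I'll make 0, 10, 40, 70, 100, 125 and 150 mg/mL, all at the working particle concentration. I'll compare settling with the blank, since silica sinks anyway, and check that any flocs redisperse on dilution.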